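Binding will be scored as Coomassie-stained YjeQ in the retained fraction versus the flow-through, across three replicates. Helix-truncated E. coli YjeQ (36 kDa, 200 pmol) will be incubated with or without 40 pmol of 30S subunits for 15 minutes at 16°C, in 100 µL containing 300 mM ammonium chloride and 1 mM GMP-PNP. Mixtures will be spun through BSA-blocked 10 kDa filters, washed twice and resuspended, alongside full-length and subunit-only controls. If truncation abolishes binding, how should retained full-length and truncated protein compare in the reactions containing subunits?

A centrifugal binding assay relies on the membrane retaining the large partner while passing the free ligand. A 10 kDa membrane does this for nucleotides and small peptides. YjeQ, at 36 kDa, is well above that cutoff and will be retained whether or not it binds the roughly 850 kDa subunit. Two washes will remove salt and free nucleotide but leave essentially all the protein.

Adsorption or aggregation of the truncated protein could also mimic binding. After BSA blocking, however, sticking is likely to be minor beside nearly complete retention by size, and the reactions without subunits would reveal it on a suitable membrane.

Retained full-length and truncated YjeQ should therefore look about the same, each approaching the 200 pmol input (roughly 7 µg), with little in the flow-through, even if truncation abolishes binding. The same will occur without subunits. Specific one-to-one binding could account for at most 40 pmol. The assay needs a 100 kDa membrane, with confirmation that both free proteins pass through, or pelleting through a sucrose cushion. Full-length YjeQ should then show subunit-dependent retention of up to roughly 1.4 µg, while the truncated protein stays at background.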